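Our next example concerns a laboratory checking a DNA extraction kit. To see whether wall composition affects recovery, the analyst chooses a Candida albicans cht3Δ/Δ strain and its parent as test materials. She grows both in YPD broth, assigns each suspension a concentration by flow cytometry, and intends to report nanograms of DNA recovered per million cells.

Her mutant yield will be inflated, because this strain clusters in YPD broth and each cluster counts once. The defect depends on growth conditions, so prevent it during culture. Grow both strains on nutrient-poor Winge agar at 30°C for 24 hours, restreak on fresh Winge agar for 14 hours at 30°C, and harvest straight into PBS, washing once and skipping any broth step. Evidence for this is sparse, so confirm under the microscope that both suspensions contain mostly single cells and budding pairs before counting.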